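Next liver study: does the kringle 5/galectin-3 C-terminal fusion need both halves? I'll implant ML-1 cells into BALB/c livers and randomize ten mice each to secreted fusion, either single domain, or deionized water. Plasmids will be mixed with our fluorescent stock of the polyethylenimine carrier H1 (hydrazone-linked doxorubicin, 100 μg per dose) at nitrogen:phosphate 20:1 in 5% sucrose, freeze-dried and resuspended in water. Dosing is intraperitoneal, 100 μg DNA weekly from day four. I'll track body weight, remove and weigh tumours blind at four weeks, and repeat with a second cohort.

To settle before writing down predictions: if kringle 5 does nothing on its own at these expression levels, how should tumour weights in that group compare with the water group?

I'll picture what a tumour cell in the kringle 5 group encounters. On day four it belongs to a small, dividing implant. Polyplexes arrive in the peritoneum, and some of the material reaches the liver and tumour. Once endocytosed, the carrier sits in an acidifying compartment, which is exactly where a hydrazone bond is designed to break. The fluorescent label comes off as doxorubicin, enters the nucleus and poisons topoisomerase II, whatever the plasmid encodes. Drug released elsewhere can also arrive through the blood, so the cell need not even be transfected. Freeze-drying won't remove it. A cell in the water group meets none of this.

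Is there enough to matter? In a mouse of roughly 20 g, 100 μg is about 5 mg/kg, given on days 4, 11, 18 and 25. I read that figure as doxorubicin itself, making this a full chemotherapy schedule totalling about 20 mg/kg. Release would have to be very poor, or ML-1 markedly resistant, for it to do nothing. Weight loss and peritoneal irritation are also plausible.

I also wonder about the polymer and plasmid backbone, since cationic complexes carrying bacterial CpG DNA can provoke inflammation that slows tumours. That could contribute, but I would expect it to be smaller than the effect of repeated doxorubicin. A second cohort would simply reproduce both effects.

So even if kringle 5 is inert, I predict clearly lighter tumours in that group than in the water group, although I can't give a reliable percentage. That difference would not show domain activity, and strong suppression in all three plasmid groups could obscure whether the fusion needs both halves. I would switch to doxorubicin-free H1 and add an identically formulated empty-vector group. If this stock must be used, kringle 5 should be judged against empty vector on the same stock, which it should match if inactive.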